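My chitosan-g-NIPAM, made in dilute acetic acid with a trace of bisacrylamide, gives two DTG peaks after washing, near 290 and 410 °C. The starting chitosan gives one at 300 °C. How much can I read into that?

You can reasonably conclude that the washed product contains both chitosan (290 °C) and PNIPAM (410 °C), but not that they are bonded. A blend gives much the same two peaks, and even a trace of bisacrylamide can make PNIPAM microgels or an interpenetrating network that survives washing. The 10 °C shift could simply reflect residual acetate or lower crystallinity after dissolution.

I'd run three comparisons, all neutralized, washed and dried like your sample:

- Take chitosan through the reaction without monomer or crosslinker, to see whether processing explains the shift.
- Polymerize NIPAM and bisacrylamide separately, quench, and then mix with chitosan solution. If the 410 °C peak survives, your wash leaves unattached polymer behind. If it disappears, a network formed around the chitosan is still possible.
- Repeat the grafting without bisacrylamide. PNIPAM that stays in this sample but washes out of a matching uncrosslinked blend is much better evidence of grafting.

Wash in cold water, since PNIPAM collapses above about 32 °C, then extract with methanol to constant weight. Run 5 to 10 mg at 10 °C/min under nitrogen and compare on a dry basis. Peak areas give only rough composition, because chitosan is still losing mass at 410 °C.

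For now, I'd report the material as chitosan/crosslinked PNIPAM, with grafting unconfirmed.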